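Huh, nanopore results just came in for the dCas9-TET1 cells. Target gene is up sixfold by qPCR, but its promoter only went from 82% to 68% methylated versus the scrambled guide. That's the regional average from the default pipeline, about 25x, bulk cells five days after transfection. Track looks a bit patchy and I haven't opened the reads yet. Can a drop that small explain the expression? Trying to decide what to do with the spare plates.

Yes, it can. A 14-point drop could mean that about one in six promoter copies lost nearly all its methylation, which is plausible after transient transfection. If the gene starts nearly silent, that minority could easily give a sixfold rise.

Open the reads before committing the plates. In IGV, colour by base modification and compare with the scrambled sample:

- A few largely unmethylated reads among methylated ones suggest a responding subpopulation, my best bet. At 25x, expect only about four.
- A shared dip near the guide or transcription start site suggests local editing diluted by the regional average. Recalculate over that window.
- Substantial 5hmC means TET1 has acted but demethylation is incomplete. Check whether the pipeline combined it with 5mC, and basecall again with a 5mC/5hmC model if it was never called.

With so few molecules, the size of the drop is uncertain, and some patchiness will be sampling noise. If the gaps have plenty of reads, compare failed and valid calls per CpG in both samples. Default confidence filtering can remove sites in CpG-rich promoters, possibly favouring unmethylated ones, which could hide part of your drop. If failures cluster there, recalculate over the same CpGs in both samples and see whether a looser threshold changes the result.

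I'd use the spare plates to sort marker-positive and marker-negative cells, if your construct has a fluorescent marker, and take DNA and RNA from each. Sort the scrambled control too, and do it soon, because the plasmid is being lost. Stronger demethylation and expression in the positive fraction would support the subpopulation explanation. If you can't sort, harvest matched DNA and RNA and stain a well for Cas9 to estimate delivery. Targeted bisulfite sequencing gives cheap depth and an independent check on the gaps, although it reads 5hmC as methylated.

Keep one plate per condition going until day 10 to 14 to test persistence, and freeze a pellet now. In the next transfection, include catalytically dead TET1 with the same guide, plus a second targeting guide. The dead enzyme is the key control, since the scrambled guide can't separate demethylation from effects of the fusion binding there.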